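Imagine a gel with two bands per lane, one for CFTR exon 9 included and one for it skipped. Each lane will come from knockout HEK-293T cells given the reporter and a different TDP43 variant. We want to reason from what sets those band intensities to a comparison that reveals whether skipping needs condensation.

Most people would first replace every aromatic flanking the conserved helix. But the skipped band reflects protein dose, any benefit from droplets, and a separate contribution from two tryptophans. Removing all those aromatics sharply weakens it while changing the last two together, so the loss cannot isolate condensation.

We must therefore hold dose and tryptophans fixed while removing droplets. Replacing only the phenylalanines with serine does this, and skipping largely persists. Since reporter defects can exceed endogenous ones, compare that mutant with wild type at matched expression on both the reporter and endogenous GPSM2.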